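# The chelator EGTA blocks C. difficile spore germination, while leaving calcium out does not

Omitting an ion and stripping it out are different experiments. *Clostridioides difficile* spores given the bile acid taurocholate and glycine germinate without added calcium. Mutants lacking the spore's calcium dipicolinate store do too, though more slowly. Yet EGTA inhibits both, with inhibition setting in at just 2–10 µM. In store-free spores, 5 µM EGTA largely blocks germination, equimolar CaCl2 partly restores it, and that much CaCl2 without EGTA gives no extra stimulation. By comparison, calcium takes about 2–5 mM for a half-maximal response as the sole co-germinant, the signal that accompanies taurocholate. Alongside glycine, 0.2 mM already stimulates wild-type spores.

A chelated "minus-calcium" control cannot tell you whether calcium is needed as a co-germinant. Ordinary reagents and spores can carry trace calcium, and removing it disrupts every process that uses it. One possible reason for the block is that germination needs calcium as a cofactor downstream of sensing. Alternatively, trace calcium may itself signal alongside glycine, and EGTA also binds other metals. Chelation suits asking whether a trace metal is needed at all.

A workable design is to keep the background, call that condition "no added calcium," and test depletion separately. Use store-free spores such as ∆dpaAB, because wild-type spores release calcium that stimulates their neighbors. Conditions that work are 50 mM HEPES and 100 mM NaCl at pH 7.5 and 37°C, with 0.2% taurocholate and 50 mM glycine. Expect only a 10–15% fall in optical density (OD600) in an hour, and less glycine can hide the response. Include nongerminating ∆cspC spores to account for settling, and confirm weak responses by blotting for cleavage of the germination enzyme SleC or by time-lapse microscopy. In separate wells, find the lowest EGTA dose that largely blocks germination, then compare no addition, EGTA, equimolar CaCl2, and both together.

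The EGTA block holds in vitro for the 630∆erm background under these conditions. It isn't established for other strains, buffers or amino acids, or for depletion with resins such as Chelex. If you already use a depleted control, give one batch of store-free spores the same taurocholate and glycine in that buffer and in ordinary buffer. Germination only in ordinary buffer means the depletion treatment is creating your negative.

By default, leave calcium out without chelating, and expect micromolar EGTA to inhibit when no calcium is added. Report germination of store-free spores in ordinary buffer as showing that added calcium and the store are dispensable, without claiming that calcium or its signal is.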